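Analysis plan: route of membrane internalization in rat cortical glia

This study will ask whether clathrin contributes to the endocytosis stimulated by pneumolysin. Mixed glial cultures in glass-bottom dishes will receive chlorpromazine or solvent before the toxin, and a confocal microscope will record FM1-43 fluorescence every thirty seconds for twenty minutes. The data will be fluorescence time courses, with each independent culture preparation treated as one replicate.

The primary comparison will use pneumolysin at about 1 hemolytic unit per ml, where chlorpromazine reduces uptake. A larger dose is unsuitable because the drug then increases cytotoxicity and fails to inhibit, which could be misread as clathrin independence.

Each preparation will supply solvent, chlorpromazine, pneumolysin and combination arms. Transferrin uptake will verify drug activity. Sister dishes from every arm will be scored for the proportion of propidium iodide-positive cells within the recording period, and the combination will be compared with both single treatments.

For each arm, R(t) will equal F(t)/F(0), where F is fluorescence. The uninhibited response will be R(pneumolysin)/R(solvent), and the inhibited response will be R(combination)/R(chlorpromazine). These ratios do not correct for injury unique to the combination, so damage will be examined first.

Added damage will make the uptake comparison inconclusive, and both assays will be repeated with less toxin. Unchanged uptake with unchanged damage will prompt a test with an unrelated clathrin inhibitor. Reduced uptake with unchanged damage will be reported as support for clathrin involvement at the tested dose.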